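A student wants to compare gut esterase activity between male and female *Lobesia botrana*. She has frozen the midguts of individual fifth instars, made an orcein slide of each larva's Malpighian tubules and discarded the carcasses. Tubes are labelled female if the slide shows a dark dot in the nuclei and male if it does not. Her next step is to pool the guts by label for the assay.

**1. How do dotted and undotted slides arise?**

Copies of the female's W chromosome form a dot called sex chromatin. Males have no W. In this species, however, the dot is clear in third-instar females but tiny or absent in highly polyploid fifth-instar nuclei. A perfectly stained blank can therefore come from either sex.

**2. What would pooling do to the enzyme comparison?**

The "male" pool could contain females, which would tend to shrink any real difference. The female pool might also be unrepresentative. The share of females missed is unknown, so there is no standard correction. Blindly scoring known fifth-instar females would estimate that share, but would not identify the mislabelled tubes.

**3. What should she do?**

She should keep the tubes separate, accept consistent dots as female even when small, and relabel blanks as undetermined. For the comparison, she should dissect fresh fifth instars and sort their guts by the presence of testes or ovaries. Staining third instars alongside independently sexed controls also works, provided that stage suits her question.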